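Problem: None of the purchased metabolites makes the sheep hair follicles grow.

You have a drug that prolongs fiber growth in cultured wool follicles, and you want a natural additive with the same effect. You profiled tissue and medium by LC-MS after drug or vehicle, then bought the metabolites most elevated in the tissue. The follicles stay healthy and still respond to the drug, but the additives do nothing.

Concluding that no metabolite can replace the drug would be premature. Your selection may have captured incidental responses while skipping a signal that left the tissue.

**Fix the ranking.** Obtain a related drug that reaches its target without prolonging growth. Run it beside the active drug and vehicle, sampling before growth diverges. Set aside medium components and changes also seen with vehicle, and restore the significant tissue decreases to your list. After ANOVA and Tukey's test, start with metabolites altered by the active drug against both controls and left alone by its relative. Follow with other differences between the drugs, leaving common responses until last.

**Recheck the medium.** Released compounds can be too dilute for automatic detection. Integrate each candidate's raw trace at its mass and retention time, with no minimum intensity. Advance those that accumulate, including any depleted in tissue. A blank trace is no reason for rejection.

**Retest.** Titrate the exact molecules, recording growth and viability. Evidence for this remedy is limited, and depletion may only mean slower synthesis. Exclude tissue damage before calling anything secreted.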